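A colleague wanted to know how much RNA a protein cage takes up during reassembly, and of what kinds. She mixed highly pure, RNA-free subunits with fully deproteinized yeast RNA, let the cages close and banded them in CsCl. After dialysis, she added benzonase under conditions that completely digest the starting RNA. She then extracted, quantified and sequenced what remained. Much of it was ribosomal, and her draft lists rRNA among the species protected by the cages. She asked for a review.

Trace where the ingredients came from, because that decides whether anything besides the cage could have protected the RNA. When particles are isolated from cell lysate, cellular complexes may travel with them and keep RNA safe from nuclease. In that setting, rRNA means little until it is compared with the same gradient position from identically handled cells lacking particles.

Here the RNA had been stripped of protein before it met pure subunits. No ribosomes or other cellular complexes entered the tube, and the digestion destroys the naked RNA. The cage protein is the only source of protection, so a parallel purification from cage-free cells would answer no relevant question. Her interpretation stands.

She should finish the analysis in the ordinary way. Loading is the mass of protected RNA divided by the mass of cage protein in the same volume. Composition is the number of reads in each RNA class divided by all assigned reads. A large ribosomal share is unsurprising, since most yeast RNA is ribosomal, and she can report it as cage-protected rRNA.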